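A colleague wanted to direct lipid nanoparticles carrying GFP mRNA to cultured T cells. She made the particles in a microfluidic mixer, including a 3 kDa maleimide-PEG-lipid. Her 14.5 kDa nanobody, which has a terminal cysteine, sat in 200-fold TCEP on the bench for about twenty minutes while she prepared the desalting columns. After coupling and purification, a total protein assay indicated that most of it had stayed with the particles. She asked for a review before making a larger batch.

The protein assay shows retention, but it reads the same however many anchors each nanobody has. The main concern is the wait in TCEP. Even 15 minutes at that excess and temperature can apparently reduce a nanobody's buried disulfide. This happens before the protein meets any particle, so it matters here just as it does for liposomes. Three thiols may then react where one was intended.

She should have the spin columns ready first, reduce with 200-fold TCEP for 5 minutes at room temperature or 15 on ice, and desalt without delay. One aliquot should get her original treatment as a harsh control.

She should also vary the reactive lipid, substituting methoxy-PEG-lipid so that total PEG stays the same. On liposomes, 4 mol% of each is a sensible start, since 8% maleimide encourages multiple attachment and 1–2% sacrifices yield. Her particles may need less total PEG, so she must find their own balance.

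Each combination should be coupled at her planned loading, within 12–500 maleimides per nanobody, bearing in mind that the highest protein loadings couple less completely. The reaction needs 2 hours at room temperature at pH 7.4, an overnight hold at 4 °C, and a quench with 100-fold cysteine over maleimide.

Before any purification, she should run SDS-PAGE with unmodified nanobody alongside. Dividing each band's mass gain by 3 kDa estimates its anchors. Bands near 17.5, 20.5 and 23.5 kDa correspond to one, two and three, while 29 kDa suggests dimer. The best condition has both a high value of conjugated / (conjugated + free) and most of its conjugate at 17.5 kDa. An upper band that shifts down with gentler reduction points to over-reduction. A stronger free band suggests that she has cut reduction or maleimide too far.

Lastly, she should compare binding to cells with and without the receptor and confirm that free nanobody competes. Harm to binding remains only a possibility, and this guidance comes from liposome gels with one nanobody. Mass spectrometry would settle the count.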